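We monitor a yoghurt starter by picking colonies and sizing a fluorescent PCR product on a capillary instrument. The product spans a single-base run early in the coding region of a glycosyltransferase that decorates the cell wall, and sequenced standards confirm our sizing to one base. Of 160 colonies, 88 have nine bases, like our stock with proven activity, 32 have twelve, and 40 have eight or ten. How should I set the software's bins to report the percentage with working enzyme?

Set up three bins: ON for nine bases, OFF for eight or ten, and "in frame, function unresolved" for twelve. Any other peak displaced from nine by a multiple of three also belongs in that third bin.

A peak three bases larger tells you that translation stays in frame. It also means the enzyme has gained an amino acid, which can be enough to abolish activity. Merging the nine and twelve bins could therefore inflate your result. For now, report a range from ON/total to (ON + unresolved)/total, which is 55% to 75%.

To narrow it, test several independently obtained twelve-base colonies for the cell wall sugar, with nine-base and frameshifted colonies as controls. Size the run again from the cultures you harvest, and confirm that the polymer receiving the sugar is present. Move twelve to ON if the sugar is consistently found, or to OFF if it is consistently undetectable. Sequence representatives too, since sizing misses changes elsewhere in the gene.

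The evidence for this sensitivity comes from one enzyme, so yours may prove tolerant.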